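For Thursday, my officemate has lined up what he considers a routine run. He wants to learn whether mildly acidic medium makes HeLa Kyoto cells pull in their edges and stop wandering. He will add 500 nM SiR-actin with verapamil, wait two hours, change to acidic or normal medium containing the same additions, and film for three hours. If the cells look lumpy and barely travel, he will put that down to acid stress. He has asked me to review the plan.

Live HeLa cells become lumpy and slow from this stain alone. SiR-actin causes blebbing and bright actin aggregates within six hours even at 100 nM, and his 500 nM dose slows migration. With verapamil, extensive blebbing appears as early as one hour, so his cells could be misshapen before they meet the acidic medium.

The appearance he intends to call acid stress is therefore one he should expect at normal pH too. His control would reveal that something was wrong, but it could not tell him how undisturbed cells respond to acid. Merely diluting the dye would leave the blebbing problem in place.

My main correction is to replace the probe with SiR-XActin. It stains HeLa cells more evenly, largely spares them the blebs and aggregates, and leaves their migration without significant change.

His timetable can stay. On Thursday he should add 500 nM SiR-XActin without verapamil, incubate for two hours, and skip any rinse. He should then change to acidic or normal medium that also contains 500 nM probe, and film with excitation near 652 nm.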